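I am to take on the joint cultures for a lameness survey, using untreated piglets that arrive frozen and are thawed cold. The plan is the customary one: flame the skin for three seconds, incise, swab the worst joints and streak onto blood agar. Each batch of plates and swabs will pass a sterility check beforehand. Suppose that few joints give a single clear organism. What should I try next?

I would normally suspect the supplies, but the sterility checks cover those.

The step that nothing verifies is the quick treatment of the surface I enter through. Brief heat probably kills exposed cells and spares hidden ones, and survivors along the entry route end up in the sample. For me, that would mean bacteria under hair and in skin folds, perhaps more numerous after thawing. I could mistake their mixtures for infections with several species, or lose the real pathogen among them.

My next move, then, is 70% alcohol before the flame, and I may as well adopt it from the outset. I'll remove dirt, apply it, let it evaporate, put the bottle and wipes away, and flame for 2–4 seconds. I can hope for about half as many mixed plates, though the evidence is not strong.

Since plenty will remain, I'll swab a normal-looking opposite joint first, and tally mixed cultures separately for controls and affected joints. If they stay high, aspirating just after euthanasia is an unproven fallback. Meanwhile, I'll trust most the organisms that grow pure from lesions and seldom appear in controls.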